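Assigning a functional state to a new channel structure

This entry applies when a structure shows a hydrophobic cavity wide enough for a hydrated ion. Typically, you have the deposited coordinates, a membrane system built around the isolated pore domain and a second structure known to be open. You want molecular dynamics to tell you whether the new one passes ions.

1. Remove every protein position restraint once equilibration has filled the cavity. A held backbone can make a closed pore conduct by preventing the slight helix movement that expels water.
2. Allow 200 ns or more at zero voltage, because hydration and helix distances need time to plateau.
3. Apply voltage to unrestrained replicas, treating the open structure identically, so that drying caused by your setup is exposed.
4. Require much lower hydration and current than the control before assigning "non-conducting." Report deposited and relaxed conformations separately, because the relaxed one may not be the physiological closed state.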